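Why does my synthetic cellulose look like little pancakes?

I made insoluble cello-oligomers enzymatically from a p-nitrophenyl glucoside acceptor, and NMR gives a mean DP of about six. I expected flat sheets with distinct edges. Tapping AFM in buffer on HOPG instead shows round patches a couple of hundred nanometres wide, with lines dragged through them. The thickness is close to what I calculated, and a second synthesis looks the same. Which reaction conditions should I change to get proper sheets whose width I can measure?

Images like these arise when this material sits on graphite, where it looks soft and rounded and the tip tracks it poorly. The surface may reorganise it or pick up different assemblies from the suspension. The height stays close to that of a proper sheet, so your thickness calculation cannot vouch for the shape. Leave the reaction alone and put the same batch on mica.

Cleave about 1 cm², add 60 µL of a 4 mg/mL water suspension, and allow 16 hours of drying at room temperature. Rinse with deionised water and chase off the drops with a little carbon dioxide. Ring the mica with nail polish, wait until it hardens, and cover the sample with 220 µL of 50 mM sodium acetate at pH 5.0. Use a soft, sharp tip and minimal force.

You should find rigid sheets roughly 4 nm thick among taller piles. Profile only the isolated ones, checking both scan directions. This advice rests on limited, mostly qualitative evidence, so compare the result with your HOPG images. Nobody can promise that drying leaves the sheets unchanged, so state the preparation alongside your widths.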